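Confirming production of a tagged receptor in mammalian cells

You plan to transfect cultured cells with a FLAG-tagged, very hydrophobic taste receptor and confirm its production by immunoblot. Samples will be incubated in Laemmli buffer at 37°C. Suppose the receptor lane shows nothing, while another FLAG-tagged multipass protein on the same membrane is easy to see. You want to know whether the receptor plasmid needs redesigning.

The positive control shows that the antibody and detection work. It does not show that the preparation suits your receptor. In Plasmodium lysates, a very hydrophobic protein can give no signal after 37°C treatment yet be detected after room-temperature incubation, while other multipass proteins tolerate 37°C well. That knowledge comes from everyday blotting of a single protein, without matched samples. Whether it extends to mammalian receptors is unsettled, so count temperature among the suspects and test it directly.

1. Prepare one fresh lysate of transfected cells with protease inhibitors. Prepare an untagged control in the same way.
2. Digest with DNase I, because DNA leaves unheated samples viscous. Thirty minutes at 37°C is workable, before any sample buffer is added.
3. Add an equal volume of 2X Laemmli buffer, made of 4% SDS, 20% glycerol, 125 mM Tris-HCl pH 6.8, 10% β-mercaptoethanol and 0.02% bromophenol blue.
4. Divide each sample, keeping half at room temperature and half at 37°C. Use 45 minutes as a starting time. This is the key step, since warming might promote aggregation in SDS or proteolysis, and the cooler treatment could help with either.
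5. Load equal amounts on one gel, then transfer and probe as usual.
6. Look for bands absent from the untagged control, however weak. Include the region below the predicted mass, as membrane proteins can migrate as though about 20% lighter.
7. Repeat any apparent difference with new lysate. A band near the detection limit can come and go with preparation, transfer or exposure alone.

Adopt room temperature for the receptor if it repeatedly does better, or use either treatment if both work. When neither gives a band, check the transfer, verify the construct and look for expression by immunofluorescence.

Leave the control protein's routine at 37°C, and keep the present receptor plasmid unless those final checks implicate the construct or its expression.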